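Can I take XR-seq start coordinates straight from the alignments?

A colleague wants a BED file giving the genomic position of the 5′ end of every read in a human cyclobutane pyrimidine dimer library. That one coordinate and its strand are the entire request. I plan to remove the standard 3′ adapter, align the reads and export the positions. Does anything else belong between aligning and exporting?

Best answer: You are exporting the 5′ end, while the adapter comes off the opposite end, and that settles it.

An extra step is needed when people use these libraries to study 3′ incisions. Short human dimer reads are followed in the reference by the adapter's first three bases much more often than expected, likely because mispriming in PCR causes a bit of insert to be clipped away with the adapter. For that work, you would throw out reads with a matching downstream triplet before looking at positions or motifs.

However, a read that is missing a few 3′ bases still aligns with its 5′ end in the same place. Removing it would simply cost you a valid coordinate.

Convert your alignments to BED. For a plus-strand read, write the interval from start to start + 1. For a minus-strand read, write end − 1 to end, since its 5′ base has the highest coordinate. Keep the strand column and send your colleague the file.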